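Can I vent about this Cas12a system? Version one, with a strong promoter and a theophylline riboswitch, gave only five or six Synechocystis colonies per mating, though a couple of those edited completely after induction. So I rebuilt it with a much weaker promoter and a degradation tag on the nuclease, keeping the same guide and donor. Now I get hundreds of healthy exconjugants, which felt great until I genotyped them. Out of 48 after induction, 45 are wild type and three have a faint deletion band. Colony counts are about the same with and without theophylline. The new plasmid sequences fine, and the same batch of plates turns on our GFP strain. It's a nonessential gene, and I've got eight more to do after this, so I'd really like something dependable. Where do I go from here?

You've most likely overcorrected. Version one probably leaked enough nuclease to kill most recipients, while version two makes too little to edit Synechocystis's many chromosome copies. Similar counts with and without theophylline fit weak cutting, and your earlier edits show that the guide and donor work.

I'd return to a strong promoter and control leak with a tighter switch: Ptrc with its 5′ UTR and the constant region preceding the switch, then riboswitch B and untagged nuclease. Check which switch you have, since E* leaks more and C is weak yet leaky. This is a Cas9 design, so it needs testing with Cas12a. In parallel, build a tagged version in case it still leaks too much, and an intermediate promoter version without the tag.

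Compare each with a nontargeting control, spotting dilutions on 0, 0.25, 0.5 and 1 mM theophylline. You want plenty of exconjugants without inducer and a clear, guide-dependent drop with it. A donor-free version makes that killing easier to see. Genotype 12 to 16 survivors, and choose by fraction surviving times fraction edited.

Meanwhile, restreak the three faint positives on inducer with selection for two or three rounds. Confirm with one primer outside the homology arms, because the donor plasmid itself can give a deletion band, and use a gene-internal PCR for segregation.

If no version gives a useful window, add a tightly regulated promoter, such as the rhamnose system, ahead of the riboswitch. Validate the winner on a second target before building all eight, with two guides each. RSF1010 vectors persist without selection, so consider adding PnrsB driving LVA-tagged MazF for curing on nickel. Version one with scaled-up matings remains a fallback, and if markers are acceptable, ordinary cassette replacement by natural transformation is very dependable.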